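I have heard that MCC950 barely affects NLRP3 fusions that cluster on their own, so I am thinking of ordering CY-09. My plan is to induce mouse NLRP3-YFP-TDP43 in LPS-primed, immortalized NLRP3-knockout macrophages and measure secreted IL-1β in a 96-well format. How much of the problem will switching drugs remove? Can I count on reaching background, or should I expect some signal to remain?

IL-1β release from this fusion falls dose-dependently with CY-09, whereas MCC950 gives little or no reduction at up to 10 µM. Switching will therefore give you a working inhibited control. I would not promise background levels or a particular percentage, because the depth of inhibition depends on dose, and a useful dose must spare the rest of the pathway.

Set up the plate as follows.

1. Run CY-09 at 1.56–6.25 µM beside matched vehicle. Oridonin at 0.5–2.5 µM and RRx-001 at 0.1–0.5 µM also work. So does G5 at 0.31–1.25 µM, although it acts indirectly as a deubiquitinase inhibitor.
2. Confirm that each drug is active on the R258W disease mutant or on nigericin-stimulated wild-type NLRP3.
3. Treat cells expressing a trimerized pyrin domain with the same doses. This construct signals without NACHT, so a fall here points to effects on priming, viability or downstream steps. Reject those doses, however impressive they look on your fusion.
4. Add the inhibitor 30 minutes before LPS and inducer. Do not assume that adding it later will reverse established activity.
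5. Harvest supernatants after about 11 hours, run the IL-1β ELISA, and calculate 100 × treated/vehicle separately for each construct. This tells you what percentage of the response remains at each dose.
6. If you want to ask whether the fusion bypasses NACHT, disable its ATP binding with a Walker A mutation. Loss of activity at similar expression means that it still needs NACHT. A flat MCC950 curve cannot answer that question.

The change of drug matters most, together with dosing before induction. Order the CY-09, and use as your control the dose in that range that suppresses the fusion most while sparing the trimerized pyrin domain.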